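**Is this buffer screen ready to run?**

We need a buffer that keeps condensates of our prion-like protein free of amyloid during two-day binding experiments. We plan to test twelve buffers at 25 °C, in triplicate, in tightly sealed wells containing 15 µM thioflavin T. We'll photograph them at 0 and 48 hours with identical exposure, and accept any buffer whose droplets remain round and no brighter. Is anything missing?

**Best answer**

Evaporation is the usual concern over two days, but your sealed wells take care of that.

My concern is that a buffer passes whenever nothing visibly happens. Such a test works only if the unwanted process reliably alters what you are watching. Otherwise, failures look just like successes.

Here you are watching droplets that glow from the outset, probably because their viscosity restricts the dye's rotation. They can stay round and look equally bright while the sample forms amyloid. Nobody has established why, or how many proteins behave this way, but your screen could approve a buffer that leaves you measuring binding to fibrils.

Drop brightening as a requirement, and read whole-well fluorescence every 15 minutes from mixing, at 440 nm excitation and 485 nm emission, with identical agitation. Subtract a dye blank for each buffer. Where a curve rises clearly above control drift, follow it to its plateau and report the time taken to get halfway there from the fresh-condensate signal. Record flat curves as "no conversion detected". Finally, compare fresh and aged samples by negative-stain electron microscopy, both to confirm that rises mean new fibrils and to check your chosen buffer for fibrils that bind the dye poorly.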